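Anything slow looks like nothing at all if you stop watching when the quick cases finish.

Consider growing dendritic cells, a kind of immune cell, from mouse marrow. One type of progenitor delivers in a week, so that is when people harvest. Another seems barren then, yet peaks in the third week, probably because it passes through several intermediate stages.

Or consider cancer cells given an inhibitor of the enzyme MTAP. Some lines respond by day six. Others look resistant until about day twelve, possibly because they first compensate by making more enzyme. In both fields, the fast case sets the clock and the slow case gets the wrong label.

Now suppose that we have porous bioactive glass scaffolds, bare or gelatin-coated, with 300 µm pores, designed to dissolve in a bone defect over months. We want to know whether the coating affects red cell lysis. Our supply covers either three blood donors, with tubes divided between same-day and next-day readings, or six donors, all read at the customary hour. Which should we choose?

Notice that the material keeps changing its surroundings after the customary test ends. Damage that builds gradually will register as zero on an early reading, however often you repeat it. The hour is our one-week harvest, and a slowly damaging scaffold would be our apparently resistant line. Six donors could all agree, wrongly, that the coating is irrelevant.

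Reactive silicate ceramics can look equally harmless at one hour and cause large, very different amounts of lysis by 24 hours. For glass that is a suspicion, so take the three donors and test it. Incubate separate triplicates at 37 °C for 1 and 24 hours. Because red cells deteriorate while you wait, give each time its own saline control, water-lysed control and cell-free scaffold blanks. Report both readings, and judge the coating on the later one.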